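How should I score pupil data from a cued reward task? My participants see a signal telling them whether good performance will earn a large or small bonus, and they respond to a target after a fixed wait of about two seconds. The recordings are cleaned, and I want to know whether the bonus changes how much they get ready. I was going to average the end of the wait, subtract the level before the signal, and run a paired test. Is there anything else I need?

Best answer: Run that paired test on how fast the pupil is widening. People seem to gear up at the last moment, and the pupil responds sluggishly, so two conditions can be climbing at clearly different rates while their sizes are still almost equal. Your subtraction could therefore come out empty, and such an early baseline probably adds drift noise too.

Average the traces by person and bonus. Take the samples from roughly 700 ms before the target until 300 ms after it, and calculate

slope = Σ(t − mean t)(p − mean p) / Σ(t − mean t)²,

where p is pupil size and t is time in seconds. Going past onset is reasonable because cognitive responses to the target need around 400 ms to appear. If your target might provoke a light reflex, finish near 200 ms.

A higher slope points to greater preparation, although reward-related arousal may contribute. The exact interval has had little testing, so see whether nearby ones give the same direction, and report your size score as a secondary result.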